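Whatever a model is forbidden to adjust, it will try to make up for elsewhere.

In fluorescence-guided surgery, leaked lamp light can make the background rise with wavelength. Software that allows only a falling background pushes this light into its residuals and its tumour marker estimate, widening the uncertainty and probably understating faint signals.

Plant virologists count the genomes that start replicating in a cell from how often two reporter colours coincide. The colours can contribute unequally, for unknown reasons. Assuming equal shares blames the shortage of two-colour cells on fewer founders.

Both analyses impose something that the data should have decided.

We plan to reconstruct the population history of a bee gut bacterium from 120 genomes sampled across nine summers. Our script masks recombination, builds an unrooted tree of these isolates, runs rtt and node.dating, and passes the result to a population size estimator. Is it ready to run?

The script commits to an uncertain structure before fitting, so later estimates must absorb any mistake in it.

| Case | Imposed | Takes up the error |
|---|---|---|
| Surgery | Background slope | Residuals and marker level |
| Virus | Colour shares | Founder number |
| Bees | Root from rtt | Branch durations |

Distorted durations could masquerade as population growth or decline. Unlike the founder count, they have no predictable direction of error.

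Change the script first. The root-to-tip regression in rtt ignores shared ancestry, and misplaces roots often enough that about a fifth of datasets can fail a given diagnostic even with a strict clock and constant population size, though the rate for your bacterium may differ. Replace both steps with treedater, LSD or BactDating, leaving root search on. Then run the posterior predictive and residual checks in DiagnoDating before estimating population sizes.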